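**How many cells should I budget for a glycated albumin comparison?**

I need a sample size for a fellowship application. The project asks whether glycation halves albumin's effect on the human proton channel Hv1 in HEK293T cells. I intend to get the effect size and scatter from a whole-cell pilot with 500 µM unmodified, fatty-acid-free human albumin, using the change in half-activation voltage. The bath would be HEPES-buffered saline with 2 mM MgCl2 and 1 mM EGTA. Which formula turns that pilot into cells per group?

**Best answer:** The 1 mM EGTA in your bath will undermine the calculation. In HEK293T cells, that chelator moves human Hv1 activation some 40 mV negative and hides activation by albumin. You would be calculating how to detect half of almost nothing, and a feasible project would look impossibly large. Do it in this order.

1. Run both pilot and main experiment in 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Leave out EDTA too, since it moves activation as much as EGTA in this system. Bring the albumin solutions to the same pH.

2. Put 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5, in the pipette.

3. From a holding potential of −60 mV, apply 1.5 s pulses up to +60 mV at 10 s intervals, first without and then with albumin.

4. Compute conductance as G = I/(V − Vrev), using current I, pulse voltage V and reversal potential Vrev. Fit Boltzmann curves and find each cell's change in midpoint. Unmodified albumin gives roughly −40 mV under these conditions. If yours does nothing, examine your stocks and solutions before using the numbers.

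5. Let d be half the magnitude of the mean shift, so about 20 mV, and let s be the standard deviation of the individual shifts.

6. For 80% power at a two-sided 5% significance level, use n ≈ 16s²/d² cells per group. If n comes out small, use a t-based power calculator, because the shortcut underestimates it. Choose a generous s and allow for lost seals.

Should glycation change the response, that alone won't tell you whether it altered channel binding or metal removal. Reserve some recordings for H140A, an Hv1 mutant that binds zinc poorly, where an undiminished response argues against zinc removal. Then base the application's cell count on the chelator-free pilot.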